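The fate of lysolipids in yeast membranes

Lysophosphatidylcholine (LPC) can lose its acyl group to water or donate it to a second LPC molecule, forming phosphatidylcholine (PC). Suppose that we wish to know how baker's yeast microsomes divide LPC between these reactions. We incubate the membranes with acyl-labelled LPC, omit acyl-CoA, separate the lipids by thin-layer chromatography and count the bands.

A quick assay with abundant substrate could wrongly suggest that these membranes ordinarily favour hydrolysis. Excess LPC can shift the main product from PC to fatty acid, although the evidence is slight and comes from oilseed. Therefore, measure endogenous LPC per tube, E, by gas chromatography and add an amount, A, close to it. Check dose dependence between 0.5E and 5E. Include any labelled diacylglycerol with PC, from which it probably derives. Before calculating nanomoles, multiply the stock specific activity by A/(A + E), because the yeast's LPC dilutes the label.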